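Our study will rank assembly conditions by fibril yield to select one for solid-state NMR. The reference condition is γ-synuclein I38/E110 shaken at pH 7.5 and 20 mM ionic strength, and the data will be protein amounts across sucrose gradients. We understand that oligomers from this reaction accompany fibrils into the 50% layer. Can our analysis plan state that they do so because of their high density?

No, density is only a candidate, as size and shape could also account for that travel during a long run. The plan can state that these oligomers reach 50% sucrose yet escape brief pelleting in buffer, so the gradient alone exaggerates fibril yield. About a third of the protein does not pellet.

We will therefore centrifuge each reaction in buffer at 100,000g for 30 minutes, quantify the pelleted share, and immediately run the supernatant on the gradient to separate monomer from oligomers. Conditions will be ranked by pelletable yield, which includes fibrils and any other large aggregates.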